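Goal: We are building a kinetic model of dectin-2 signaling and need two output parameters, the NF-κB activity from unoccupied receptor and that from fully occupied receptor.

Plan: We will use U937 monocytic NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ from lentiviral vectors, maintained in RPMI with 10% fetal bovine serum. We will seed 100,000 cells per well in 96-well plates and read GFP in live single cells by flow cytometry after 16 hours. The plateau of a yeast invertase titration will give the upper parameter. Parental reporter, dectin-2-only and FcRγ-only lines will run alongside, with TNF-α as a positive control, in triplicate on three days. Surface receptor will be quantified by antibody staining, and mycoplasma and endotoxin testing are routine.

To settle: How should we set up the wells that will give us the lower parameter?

Wells without invertase will give us the lower parameter only if dectin-2 is actually empty in them, and we have reason to doubt that. It binds high-mannose glycans, and our U937 cells carry glycoproteins that could engage it on the same membrane or on neighbors as 100,000 cells settle together. The serum supplies further glycoproteins. These may be weak ligands, but with receptor and FcRγ overexpressed and GFP accumulating for 16 hours, weak binding could contribute much of the baseline.

Overexpression could also produce signaling without any ligand, which does belong in our parameter. Our control lines cannot separate the two. The parental and FcRγ-only cells lack the introduced receptor, while the dectin-2-only cells have less adaptor to support surface delivery and signaling. A raised baseline confined to the double line would fit either explanation. Routine testing makes endotoxin and mycoplasma unlikely causes, and TNF-α shows that the reporter responds, but neither tells us about occupancy.

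The quick ways of emptying the receptor would disturb the measurement. Chelating calcium would stop sugar binding but also impair signaling and survival. A blocking antibody could cluster the receptor or engage the Fc receptors on U937 cells, and concentrated mannose would alter osmolarity and metabolism. Removing serum or seeding sparsely would leave each cell's own glycans in place.

A receptor that cannot bind sugar is the closest practical equivalent of an empty one. The familiar change of the EPN motif to QPD risks introducing galactose recognition, so an alanine substitution in that motif is preferable. We cannot yet say how much background binding there is, but we can be fairly confident that this would remove most of it.

We should therefore take the lower parameter from reporter cells expressing that mutant plus FcRγ, without invertase, at the same density, serum concentration and timing as the titration. We should compare mutant and wild type at matched surface receptor levels, staining sibling wells, since poor folding or trafficking could lower the baseline artificially. We should also confirm that the mutant stays flat at our top invertase dose. Untreated wild-type wells then become the zero-invertase point of the curve, with their occupancy left free to exceed zero.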